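Glance at the long nerve branches in an ageing, poorly flying mutant fly, and you might call them healthy. But the usual stain shows membrane, with or without intact synapses, and the branches can grow while synaptic proteins disappear. Something can be all there and still be failing.

Now take a cloning decision.

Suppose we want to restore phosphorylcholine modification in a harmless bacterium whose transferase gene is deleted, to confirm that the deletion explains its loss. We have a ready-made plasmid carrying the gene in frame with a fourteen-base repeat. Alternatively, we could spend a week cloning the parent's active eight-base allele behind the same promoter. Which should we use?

The plasmid's only credential is completeness, and completeness can outlast function. Its reading frame is our nerve branch, and its catalytic activity is our synapse. If it fails to rescue, we might wrongly blame a second mutation.

With this enzyme, even eleven bases, just one additional glycine, give no detectable modification. We don't know why. Fourteen might work or might not, so call it unresolved. Clone the eight-base allele, and verify the tract in your transformants. If you want to use fourteen later, first assay several independent transformants beside eight-base and frameshifted controls, making sure that all produce the acceptor protein.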